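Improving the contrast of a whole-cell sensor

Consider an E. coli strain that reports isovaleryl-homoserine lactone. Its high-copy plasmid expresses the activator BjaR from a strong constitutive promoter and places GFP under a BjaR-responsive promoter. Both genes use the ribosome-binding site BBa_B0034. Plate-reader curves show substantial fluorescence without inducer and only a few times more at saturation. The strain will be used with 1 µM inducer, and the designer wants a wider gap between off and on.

Begin by cutting BjaR translation about a hundredfold. Strong translation seems to guarantee full induction, but here it can supply so much activator that transcription proceeds without ligand. The surplus can also depress induced output, possibly by consuming resources, although that explanation is untested. Removing it can make the off state severalfold darker and the on state brighter.

First confirm that deleting bjaR removes the background. If it does not, address the reporter promoter or readthrough. Otherwise, give bjaR BBa_B0033, nominally 1% of BBa_B0034, and build a still weaker version with an inefficient start codon. Leave GFP translation strong.

For these and the original, fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h), with baseline b, plateau a, concentration c and Hill coefficient h. Choose the largest S(1 µM)/b whose baseline is distinguishable from autofluorescence.

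The first cost is a higher half-maximal concentration, EC50. Stop weakening before EC50 × 19^(1/h) exceeds 1 µM, or when the ratio stops improving.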